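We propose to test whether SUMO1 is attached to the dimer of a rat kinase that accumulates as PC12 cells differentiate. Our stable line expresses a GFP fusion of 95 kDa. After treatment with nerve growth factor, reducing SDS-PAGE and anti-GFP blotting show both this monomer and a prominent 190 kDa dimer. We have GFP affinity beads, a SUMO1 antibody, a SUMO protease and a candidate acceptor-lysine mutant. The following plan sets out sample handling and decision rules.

**Rationale.** Our conclusion will rest on monomers deliberately released from the dimer. A complex stable in SDS can leave its tag available to antibodies while keeping SUMO inaccessible, so the 190 kDa band alone could give a false negative. This behavior has only sparse, qualitative support, which is why intact and dissociated material will be examined together.

**Procedure.**

1. We will lyse and immunoprecipitate with N-ethylmaleimide present to protect SUMO conjugates, then distribute the washed beads into five equal portions.
2. The reference portion will undergo our current preparation, which preserves the dimer.
3. Four portions will be incubated in reducing 2× SDS loading buffer (125 mM Tris-HCl at pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue) for 5, 15, 30 and 60 minutes at 95°C. These conditions are not validated. Should they cause fragments or aggregates, we will use less heat for more time.
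4. An anti-GFP blot will identify the least severe treatment giving almost complete conversion. We will proceed only if monomer accumulates as dimer declines, because a vanishing dimer could otherwise reflect lost protein.
5. The reference and selected preparation will be loaded in adjacent lanes and probed for GFP and SUMO1, together with a known SUMO1 conjugate.

**Decision rules.** One SUMO should place the fusion at about 110–115 kDa, with another 15–20 kDa for each further SUMO. A SUMO1 band that emerges on dissociation and aligns with a GFP band will support a masked modification of the dimer. If modified monomer is abundant in the reference, we will isolate the dimer first and repeat the treatment.

SUMO protease sensitivity will be our main specificity test. The lysine mutant will be secondary, since it might also fail to dimerize. We will record "not detected" only when dissociation and the positive control both succeed, and we will make no claim about the proportion of subunits modified.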